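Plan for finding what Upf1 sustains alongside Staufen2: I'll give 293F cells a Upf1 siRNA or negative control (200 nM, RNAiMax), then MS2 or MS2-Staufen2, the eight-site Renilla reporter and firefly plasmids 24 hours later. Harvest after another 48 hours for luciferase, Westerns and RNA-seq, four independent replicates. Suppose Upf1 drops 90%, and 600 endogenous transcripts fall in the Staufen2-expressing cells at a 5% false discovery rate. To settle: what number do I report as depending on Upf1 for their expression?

Let's start with the direction of the change. Upf1 mainly promotes RNA decay, so its direct targets should rise when we remove it. Transcripts could fall through indirect effects, but we have also added something that lowers RNA directly: the siRNA.

Its seed, nucleotides 2 to 8, can pair with many 3′ UTRs and repress them as a microRNA would. At a high dose like 200 nM, that can plausibly affect hundreds of transcripts, the same scale as our result. The negative control has a different seed, so it won't cancel this. All four replicates will reproduce these decreases, and the false discovery rate will pass them because they are real changes. The 90% knockdown doesn't tell us their cause either.

So we can't yet report any number as Upf1-dependent, whether 600 or 570. We can report that 600 transcripts decreased with this siRNA in Staufen2-expressing cells. To get our number, we lower the dose, check for seed-match enrichment, and count transcripts that also fall with an unrelated Upf1 siRNA or, better, recover with siRNA-resistant Upf1. To link those to Staufen2, we then test whether their response differs between MS2-Staufen2 and MS2 alone.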